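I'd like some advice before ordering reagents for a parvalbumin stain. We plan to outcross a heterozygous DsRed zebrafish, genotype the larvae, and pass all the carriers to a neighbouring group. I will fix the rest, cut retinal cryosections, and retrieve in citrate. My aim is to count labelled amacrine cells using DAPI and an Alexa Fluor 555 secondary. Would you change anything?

Your dye choice is fine. I would question it for the carriers, because DsRed in fixed zebrafish retinal sections can endure hot citrate and borohydride bleaching, then show up as though it were a 555 stain. Not every lab finds the same, so if your neighbours want that channel, they should inspect unstained sections after their own processing. You are keeping the larvae that did not inherit the transgene, and their retinas make no DsRed.

Here is how I would run it.

1. Heat the sections for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, and let them cool.
2. Block, then apply the parvalbumin primary, the 555 secondary and DAPI in your normal way.
3. Leave the primary off one neighbouring section to show autofluorescence and nonspecific secondary binding.
4. Acquire all images at the same unsaturated settings, and use the nuclei to distinguish adjacent cells.

You have no reason to set a channel aside. Order the 555 secondary and count the amacrine cells that stain above your control.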